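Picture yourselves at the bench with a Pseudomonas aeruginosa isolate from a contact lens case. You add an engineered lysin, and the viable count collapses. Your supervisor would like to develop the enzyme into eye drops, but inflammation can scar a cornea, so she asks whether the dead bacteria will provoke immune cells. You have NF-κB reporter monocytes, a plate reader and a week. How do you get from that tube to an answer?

Most of you would reach for a syringe filter, because live bacteria can kill monocytes. But a 0.22 µm membrane can turn a severalfold response into nothing. We suspect that positively charged lysin ties lipopolysaccharide, peptidoglycan and DNA into aggregates, which even a low-binding membrane would stop by size. So test the material unfiltered, and let agar tell you whether it is sterile.

Begin with washed bacteria in endotoxin-free buffer, and pilot a dose and time that leave no colonies. Set aside some whole lysate, since aggregates may also pellet. Spin the rest and write down the settings. Five minutes at 6,000 × g is a sensible, though unvalidated, start. Now split the supernatant, and filter just the smaller portion as a comparison.

Plate 100 µL of each fraction, neutralizing leftover lysin, and incubate at 37°C at least overnight. You need empty plates, which means fewer than about 10 CFU/mL. If you see colonies, use more enzyme or fewer bacteria.

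Next, resuspend each fraction and add 20 µL to about 50,000 monocytes in 180 µL, at several dilutions in triplicate. Incubate for 20 hours with antibiotics effective against your isolate. Include buffer, lysin alone, known agonists and untreated culture filtrate. Be careful with that last one, because it can respond strongly even when filtering ruins your lysate. Sonicated bacteria with and without lysin can reveal masking, if they also plate clean. Check viability, because dying monocytes signal poorly.

Divide each signal by the vehicle signal. Call the unfiltered fold U and the filtered fold F. The share lost is (U − F) / (U − 1), as long as you are in the linear range and U clearly exceeds one. Compare whole lysate with supernatant likewise, and wherever activity drops, believe the less processed sample.

The evidence here is slim, and trapping has not been shown directly, which is why you measure the loss yourselves.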